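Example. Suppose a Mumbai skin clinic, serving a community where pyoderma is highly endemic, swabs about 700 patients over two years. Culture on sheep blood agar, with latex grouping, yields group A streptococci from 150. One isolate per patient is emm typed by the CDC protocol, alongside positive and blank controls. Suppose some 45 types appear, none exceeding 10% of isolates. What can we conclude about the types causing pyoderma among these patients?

The first thing I would consider is whether the method could have inflated the diversity. Latex grouping detects a carbohydrate that occasional Streptococcus dysgalactiae strains also carry. However, these are uncommon and usually have recognisable emm sequences, so they could hardly account for 45 types.

Could you instead have missed a dominant type? Typing one isolate per patient overlooks mixed infections, and with only about 21% of patients culture positive, some streptococcal infections may have gone undetected. To hide a dominant type, though, those losses would have to fall heavily on that type, and there is little reason to expect this with blood agar and CDC typing. Pooling two years could blur brief waves of individual types, but that leaves the overall distribution valid.

You can conclude that the group A streptococci recovered from these patients' pyoderma are highly diverse, with no dominant emm type over the period. There are about three isolates per type on average, and none has more than 15. This fits the many circulating strains expected where skin infection is endemic. Further sampling would probably reveal more rare types, and a vaccine directed at only a few types would directly cover a minority of these isolates.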